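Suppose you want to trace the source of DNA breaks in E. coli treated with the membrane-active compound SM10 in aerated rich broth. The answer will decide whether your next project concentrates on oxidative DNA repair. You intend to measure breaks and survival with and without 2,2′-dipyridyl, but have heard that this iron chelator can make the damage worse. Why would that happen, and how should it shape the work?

**1. Why does the damage increase?**

The cause is unknown. In at least one strain, 500 µM dipyridyl raises SM10's DNA break signal, hydroxyl radical probe (HPF) signal and killing, although alone it does not lower viable counts. It might deepen an iron shortage, or damaged envelopes might leave cells vulnerable to the chelator and holding more dye.

**2. Would persistent breaks rule out radicals?**

No, because you may never have suppressed them. Dipyridyl's effect varies between labs and compounds, so measure breaks, counts and HPF signal for solvent and SM10 at 0, 250 and 500 µM dipyridyl. Use three independent cultures and no-dye controls. Abandon the chelator test if killing rises or the signal fails to fall. Unchanged damage is informative only with HPF back at baseline.

**3. What should decide the next project?**

Compare all three readouts with and without oxygen, omitting chelator and confirming that an obligate aerobe cannot grow in the anaerobic vials. SM10 kills about as well anaerobically, but breaks need their own measurement. Pursue oxidative repair as a lead if they decline, and look for other sources first if they persist with little HPF signal.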